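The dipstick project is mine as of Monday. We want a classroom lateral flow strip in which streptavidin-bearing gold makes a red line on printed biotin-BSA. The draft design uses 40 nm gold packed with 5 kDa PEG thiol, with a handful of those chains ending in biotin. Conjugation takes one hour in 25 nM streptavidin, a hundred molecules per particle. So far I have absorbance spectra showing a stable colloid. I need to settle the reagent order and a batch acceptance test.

I should order 3 kDa PEG for the background, keep biotin on 5 kDa, and accept batches by how well they bind. In the draft, equally long neighbours would shield the biotin, potentially cutting its association constant to 10²–10³ M⁻¹s⁻¹. The filled fraction, 1 − exp(−kCt), depends on absolute protein concentration and time. An hour at 25 nM gives under a tenth, so most of that beautifully stable gold could run straight past the line.

I will load the revised particles at 25, 250 and 2,500 nM, feeding gold slowly into stirred protein. Thorough washing matters because leftover streptavidin would compete for the line. Then I will run equal particle amounts and compare early colour development, less the signal on blocked strips. A batch on the concentration plateau becomes my standard.

One worry is that a line catching nearly every loaded particle will conceal loading differences. I have no evidence that strip intensity is proportional to protein count, so I will cross-check on a biotin slide where capture is well below the transport limit.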